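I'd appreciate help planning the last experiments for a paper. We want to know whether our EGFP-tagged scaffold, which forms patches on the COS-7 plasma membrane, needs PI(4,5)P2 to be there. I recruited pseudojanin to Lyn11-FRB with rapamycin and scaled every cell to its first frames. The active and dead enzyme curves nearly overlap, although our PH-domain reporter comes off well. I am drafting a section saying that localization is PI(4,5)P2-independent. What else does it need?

A trace scaled to its first frames cannot show protein lost before imaging began. Lyn11-FRB can itself reduce a protein's membrane localization, and your dead-enzyme cells carry it too. The reporter only establishes that the lipid fell.

Start by imaging the scaffold alone, with anchor, and with the whole system, all without rapamycin or reporter. Match expression, total DNA and timing, and include a free EGFP dish. From mean membrane and cytosolic intensities, calculate L = 100 × M/(M + C). Compare these values unscaled, and see whether the patches survive. The closer the anchor pushes L toward EGFP's value, the less there was to release. This interference is documented for just one protein, so yours may be unaffected.

Next, omit the anchor and co-express constitutively active 5-phosphatase IV for roughly 14 hours, with inactive-enzyme and scaffold-only controls. In separate dishes, verify that a PI(4,5)P2 reporter leaves and a phosphatidylserine reporter stays. Loss with active enzyme alone would argue against your draft, although prolonged depletion can act indirectly.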